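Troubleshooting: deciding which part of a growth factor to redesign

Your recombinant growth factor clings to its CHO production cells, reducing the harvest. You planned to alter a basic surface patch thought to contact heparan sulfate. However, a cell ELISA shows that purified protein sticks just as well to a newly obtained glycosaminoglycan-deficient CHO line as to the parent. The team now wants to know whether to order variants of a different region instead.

Delay the order, because the ELISA may have compared two heparan sulfate-positive cultures. Positive cells can swamp even a fresh mutant stock within weeks, unseen in well averages. The likelihood is unknown, so repeat the binding test with same-day 10E4 antibody staining of both lines by flow cytometry. If some mutant cells stain, subclone and compare a negative clone with a positive sibling. Reduced binding keeps the patch a candidate. Set heparan sulfate aside only if uniformly negative cells bind as much as positive cells, with assay background excluded.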